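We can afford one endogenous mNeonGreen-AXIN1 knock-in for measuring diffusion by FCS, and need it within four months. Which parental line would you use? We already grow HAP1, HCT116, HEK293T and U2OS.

I would use U2OS. Its broad, well-spread cytoplasm and firm attachment make it easy to position the FCS volume away from the nucleus and puncta, and it responds to Wnt. Its aneuploidy makes tagging every allele harder, but you don't need that to measure diffusion.

HAP1 is my second choice, and attractive if complete tagging is essential, but it has little cytoplasm and readily diploidizes. HEK293T is easy to edit but less convenient to image, and its adenoviral E1B-55k protein can gather even endogenous AXIN1 into a large perinuclear aggregate, which could distort the mobile pool you measure. The prominence of these bodies varies between labs, so co-stain AXIN1 and E1B-55k in your stock before considering it. I would skip HCT116 because its β-catenin mutation perturbs the pathway you are measuring.

Electroporate Cas9 RNP with a donor carrying 500 to 800 bp homology arms and a flexible linker. Allow three weeks for reagents, two for editing and recovery, five for cloning and three for validation, leaving about a month spare. AXIN1 is scarce, so positives may barely exceed autofluorescence. Overnight tankyrase inhibition can brighten them for sorting, and the drug will be long gone before FCS.

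Keep two or three clones with correct junction sequences, a full-length fusion and a normal Wnt response, favoring those with more tagged alleles. Before ordering, record FCS traces from parental U2OS in phenol red-free medium, since background is your main measurement risk.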